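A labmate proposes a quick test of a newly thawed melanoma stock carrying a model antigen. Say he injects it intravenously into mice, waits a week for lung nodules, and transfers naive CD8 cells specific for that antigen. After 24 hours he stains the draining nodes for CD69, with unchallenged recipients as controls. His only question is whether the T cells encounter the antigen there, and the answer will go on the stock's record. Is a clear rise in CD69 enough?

Yes, it is enough. The worry with this sort of experiment arises when activation is taken as evidence of effector function. Established melanoma nodules in mouse lung can switch on naive CD8 cells without generating many IFNγ producers in the draining nodes. That outcome varies from lab to lab, so a claim about function would need its own check of IFNγ in his model.

He is asking only whether the cells met antigen, and CD69 at 24 hours answers that directly. Whether they later make IFNγ would not alter the entry on the stock's record. Extra transfer days, a noninvasive line and cytokine staining would use more mice without improving his answer.

He should gate on live transferred CD8 cells, set the CD69 boundary using the unchallenged recipients, and compare the two groups. If the tumor-bearing mice show no rise, he should investigate antigen supply. If they show a clear rise, he should record that the antigen is recognized in the draining nodes and proceed with the stock.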